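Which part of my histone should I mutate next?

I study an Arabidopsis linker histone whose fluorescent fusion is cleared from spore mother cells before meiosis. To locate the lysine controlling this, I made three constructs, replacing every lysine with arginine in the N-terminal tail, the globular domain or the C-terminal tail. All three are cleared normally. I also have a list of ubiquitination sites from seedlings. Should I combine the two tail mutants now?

Best answer: First mutate your seedling sites individually and as one small set, including any in the globular domain. A substitution that blocks clearance alone can lose that effect when many neighbors change too, possibly because the fold suffers. Your globular construct therefore hasn't eliminated that domain, though it doesn't implicate it either. Evidence for this masking is limited, and the single mutants will test it in your histone. Also compare brightness with wild type before clearance begins. Losing an already faint signal says little, and even normal brightness cannot rule masking out.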